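A mouse geneticist would naturally assume that a gene prepared for conditional deletion works until the deleting enzyme arrives. Occasionally the preparatory DNA insertion disables it, as in one Atf4 line. Animals with and without the enzyme then look alike because both lack the protein, which only comparison with ordinary mice reveals.

A milder version arises in labelling neurons that respond to pain. Saline-injected mice are the controls, but the handling and needle prick activate the region too. Labelling soon afterwards captures those cells and reduces the contrast. In each case, similarity between groups can mean that both responded.

Worked case.

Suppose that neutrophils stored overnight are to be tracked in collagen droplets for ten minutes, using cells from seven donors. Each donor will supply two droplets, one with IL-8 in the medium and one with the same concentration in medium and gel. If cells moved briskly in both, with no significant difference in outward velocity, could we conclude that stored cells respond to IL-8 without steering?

We could not. The second droplet corresponds to the modified mouse or the saline injection, and there is no counterpart of the untouched animal. Equal added IL-8 does not ensure equal free IL-8. Neutrophils in this arrangement can drift slightly outward, possibly because collagen adsorbs attractant, although the evidence is sparse and consumption by cells or edge effects could contribute. Weak steering might therefore occur in both droplets and largely cancel.

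If the equally dosed droplet drifts outward, the difference is a conservative estimate, and a null result leaves chemotaxis open. To decide, add a droplet with no IL-8 and another with IL-8 only in the gel. Steering should appear as outward velocity above a near-zero unstimulated baseline, together with inward movement in the reversed droplet. Those two movements need not be equal in size. Use the equally dosed droplet, compared with the unstimulated one, only to establish how much IL-8 increases speed.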